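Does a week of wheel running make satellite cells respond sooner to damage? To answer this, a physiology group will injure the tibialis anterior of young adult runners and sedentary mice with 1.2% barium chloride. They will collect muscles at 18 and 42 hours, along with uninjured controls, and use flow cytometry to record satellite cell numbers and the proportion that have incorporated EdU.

Each early count arises as starting cells × surviving fraction × recovery efficiency, and EdU labels only survivors that have begun copying DNA. Raising injection volume lowers survival and postpones division, so both readouts depend on it. About half the cells disappear with 10 µL, while 50 µL leaves far fewer, slower cells, despite similar eventual regeneration. It follows that both groups should receive 10 µL, a sensible though unoptimised choice. Estimate survival as each group's 18-hour count divided by its uninjured count, confirm it on Pax7 sections, and report it with the labelling.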